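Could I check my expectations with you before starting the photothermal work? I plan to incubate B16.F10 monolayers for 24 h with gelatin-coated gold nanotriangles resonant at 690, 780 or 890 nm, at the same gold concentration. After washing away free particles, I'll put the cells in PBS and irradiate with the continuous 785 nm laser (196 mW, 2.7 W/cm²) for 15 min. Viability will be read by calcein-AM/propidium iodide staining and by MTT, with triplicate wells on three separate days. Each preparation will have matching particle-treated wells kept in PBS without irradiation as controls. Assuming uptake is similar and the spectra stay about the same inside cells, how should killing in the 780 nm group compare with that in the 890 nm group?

Your cells will spend a day taking up gold, then 15 minutes in PBS under the beam. That short spell without medium is usually well tolerated, and your unirradiated wells cover both it and particle toxicity. Once the laser is on, the particles shed heat into their surroundings, and the illuminated patch warms over seconds to minutes. Particles resonant at 780 nm are excited almost at their peak, whereas the 890 nm particles are excited on their shoulder. With similar uptake and stable spectra, the 780 nm group should get hotter, and thermal injury rises steeply with temperature.

The cells could also absorb light themselves, since B16.F10 can make melanin. To erase the comparison, though, the laser alone would have to kill most cells in both groups. Water absorbs weakly at 785 nm and a monolayer holds little pigment, so that is unlikely unless your cultures are very dark. Any background heating is also shared between groups. Irradiated wells without particles would let you attribute the death to the gold, but are unlikely to alter the ranking.

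Not every cell will necessarily see the beam. Your power and irradiance imply a spot of about 0.07 cm², or 3 mm across, covering roughly a quarter of a well in a 96-well plate. Cells outside it receive only conducted heat, so whole-well MTT may show a smaller loss than staining at the centre. This would shrink the measured difference without reversing it.

You should expect more killing in the 780 nm group than in the 890 nm group, with more propidium iodide staining, less calcein and a lower MTT signal relative to their own controls. The 890 nm particles may still cause some death because their absorption band is broad. Image the irradiated spot, and keep the starting temperature, PBS volume and delay before readout the same across groups.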